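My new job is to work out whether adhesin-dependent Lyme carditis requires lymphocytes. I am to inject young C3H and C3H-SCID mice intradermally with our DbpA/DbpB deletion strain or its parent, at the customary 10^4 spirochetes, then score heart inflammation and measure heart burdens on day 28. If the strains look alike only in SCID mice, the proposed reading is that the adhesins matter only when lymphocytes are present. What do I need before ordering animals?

I need to test the dose first, since 10^4 could make the strains look alike by itself. In SCID mice this mutant matches its parent's burden around 10^4 but trails around 10^3. That is only anecdotal, and I can't assume hearts behave that way. I'll give small SCID groups each strain at both doses, looking on day 28 for reliable parent infection with clearly fewer mutants. If both doses show that, I'll keep 10^4. If only 10^3 does, both hosts get 10^3. If neither does, I'll approach the parent's infectious threshold before implicating lymphocytes.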